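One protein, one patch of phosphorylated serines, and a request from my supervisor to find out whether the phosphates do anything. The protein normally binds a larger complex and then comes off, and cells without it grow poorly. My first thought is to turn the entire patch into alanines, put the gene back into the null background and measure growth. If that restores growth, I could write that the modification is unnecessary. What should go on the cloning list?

The list needs more than that one construct. Removing every serine in a cluster can conceal a defect that appears when only some are removed. In the yeast assembly factor Ltv1, the complete alanine mutant behaves normally, while a partial one grows poorly and stays stuck on its particle. Whether my protein shares this behaviour is unsettled, so I'll count a rescue by the complete mutant as inconclusive.

The biggest improvement is to make several subsets straight away, since the choice of serines changes the outcome. I'll use the first half of the patch, the second half and alternating positions. Each gets compared with wild type, the null and the complete mutant.

I should also fractionate extracts and blot for protein retained on the complex, because growth doesn't directly report release. A defective subset would stop me from writing "unnecessary", however healthy the complete mutant looked. The worst subset then gets a glutamate counterpart as a rough imitation of phosphorylation.

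This week's cloning list is therefore three partial alanine mutants and the complete one, built together.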